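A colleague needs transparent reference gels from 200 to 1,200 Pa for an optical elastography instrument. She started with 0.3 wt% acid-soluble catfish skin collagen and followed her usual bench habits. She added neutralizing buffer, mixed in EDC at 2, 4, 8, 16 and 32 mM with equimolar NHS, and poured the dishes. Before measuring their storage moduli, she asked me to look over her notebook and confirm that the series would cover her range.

I would recast the series, above all to lower the NHS:EDC molar ratio to 0.1. In directly gelled tilapia collagen, that ratio gives a steady rise in stiffness followed by a plateau. Ratios of 0.5 to 1 make the response irregular, which is a poor basis for reference gels.

Her doses are also probably too low. At a ratio of 0.1, tilapia collagen forms no stable gel with 10 mM EDC and needs about 22 to 100 mM to span roughly 150 to 1,500 Pa. The neutralizing buffer should go too, because it promotes fibrils that scatter light.

She should keep the collagen at pH 3 and mix it on ice with aqueous EDC/NHS to final concentrations of 22/2.2, 50/5 and 100/10 mM, holding NaCl constant. The gels should set overnight at 25 °C and receive six 40-minute PBS washes.

These amounts are unverified for catfish. She should measure the storage moduli at 37 °C after 24 hours, then interpolate between neighboring doses to choose her final recipes.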